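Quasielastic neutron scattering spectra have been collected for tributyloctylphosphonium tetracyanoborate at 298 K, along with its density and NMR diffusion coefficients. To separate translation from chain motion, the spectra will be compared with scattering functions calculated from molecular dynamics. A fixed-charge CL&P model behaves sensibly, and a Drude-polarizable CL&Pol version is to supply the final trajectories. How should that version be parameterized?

Translational broadening arises from diffusion, with half-width ħDQ² at small Q, and simulated D depends on forces between neighboring ions. Each polarizable atom acquires a dipole μ = αE and energy −αE²/2, so errors in local fields feed back into attraction. The customary CHELPG fit sees only the exterior potential, which weakly constrains buried boron and carbon. This plausibly explains why adding polarization can aggregate the anions and slow diffusion roughly four- to sevenfold.

So partition the electron density instead:

1. Define w_A as atom A's fraction of the superposed free-atom densities, giving q_A = Z_A − ∫w_A ρ dr.
2. Replace each atomic dipole with nearby charges that reproduce it and total zero. Multiwfn calculates these atomic dipole moment corrected Hirshfeld (ADCH) charges from the optimized anion's wavefunction.
3. Symmetrize to q_B + 4q_C + 4q_N = −1, then divide each charge between core and Drude.
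4. Scale only cation–anion Lennard-Jones well depths, since also weakening like-ion attraction makes diffusion far too fast.

Support is limited to room-temperature phosphonium salts, so verify density, diffusion and anion–anion contacts before calculating spectra.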